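Long-kept stocks have gaps and activities that nobody chose, and these are readily mistaken for the outcome of an experiment.

The liver cancer line HepG2 makes scarcely any message for NSD1, a chromatin enzyme found in most cells. Someone who tries to deplete it and sees nothing change may keep adjusting a perfectly good transfection, when there was little to remove.

Similarly, an inbred fly stock can hatch almost as badly as a mutant derived from it, for a different reason. Used as the sole control, it makes a real defect disappear. In each case the stock explains the disappointment.

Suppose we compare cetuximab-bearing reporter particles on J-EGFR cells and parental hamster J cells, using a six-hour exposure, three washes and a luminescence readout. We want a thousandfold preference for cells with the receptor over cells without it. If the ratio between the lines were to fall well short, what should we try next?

That ratio trusts the parent to be a true negative, so any native activity will be charged to the particles. Like HepG2, J cells may not express what we assume, and like the flies, they could shrink a real contrast. Here, however, the suspect is a surplus function, which can be blocked. J cells stain with anti-human EGFR antibody, and blockable entry, probably through hamster EGFR, can reach about 1% of the engineered signal. That alone would cap the ratio near a hundred. Before reformulating:

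1. Treat both lines with vehicle, particles, or particles plus free cetuximab.
2. Begin blocking an hour ahead and continue throughout, titrating around 80 µg/mL until inhibition stops increasing.
3. Check that an isotype antibody does not inhibit.
4. Subtract vehicle blanks and recalculate selectivity as unblocked over blocked J-EGFR.
5. Describe only the parental signal that resists blocking as nonspecific.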